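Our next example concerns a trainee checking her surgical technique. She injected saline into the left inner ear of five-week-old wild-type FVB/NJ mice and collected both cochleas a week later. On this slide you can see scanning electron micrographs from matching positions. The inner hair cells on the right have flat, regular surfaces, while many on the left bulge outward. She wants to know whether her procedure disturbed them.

When might a bulge be innocent? In FVB/NJ mice, the cuticular plate can grow and form a knob naturally by about four months, so comparing older ears with young ones can create apparent damage. Now look at her animals. They were six weeks old at collection, and each supplied its own control. That explanation is ruled out, and the straightforward reading stands. She should divide bulging cells by cells examined in each ear and compare the paired fractions. A consistent excess on the injected side points to her procedure.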